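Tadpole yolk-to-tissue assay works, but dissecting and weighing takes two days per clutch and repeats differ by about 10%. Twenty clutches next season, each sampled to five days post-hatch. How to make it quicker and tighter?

I'd fix the tadpoles on schedule, dissect them later and weigh pools. Much of your 10% probably comes from tearing soft yolk and weighing tiny pieces.

1. Sample at hatching, midway and day five, taking three pools of five per clutch. Hold temperature within 0.5 °C and record stage.
2. Euthanize in buffered MS-222, photograph with a scale, and fix in 10% neutral buffered formalin so the yolk lifts out whole. Keep fixation time constant, say 48 hours, because it alters mass.
3. Use one dissection rule, counting the gut as yolk only while it holds nothing else. Once their mouths work, even unfed tadpoles may swallow biofilm or debris, which can skew both weights. Check from below for brown gut contents or feces, and if you find them, end the assay earlier or try filtered water and frequent container changes, then recheck.
4. Rinse briefly in distilled water and dry in preweighed foil cups at 60 °C to constant mass. Cool in a desiccator and use a balance reading to 0.01 mg or better.

Try this against your current method on one clutch, and weigh some cups twice. If reweighings disagree, look at static, moisture or pool size. If only the pools disagree, suspect dissection or real variation, which larger pools will average out.

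For a bigger saving, calibrate photographic measurements against 30 to 40 dissected animals spanning your stages, then dissect only a check subset. Images predict yolk poorly once the gut coils, so keep dissecting at those stages. If you need lipid data, freeze separate animals.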